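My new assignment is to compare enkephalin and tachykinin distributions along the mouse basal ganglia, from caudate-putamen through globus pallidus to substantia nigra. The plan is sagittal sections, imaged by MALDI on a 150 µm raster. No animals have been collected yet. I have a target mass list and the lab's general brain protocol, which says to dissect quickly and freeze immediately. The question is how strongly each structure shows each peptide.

Would speed be enough? Even a one-minute dissection followed by freezing leaves the degrading enzymes intact, and thaw-mounting probably wakes them. Enkephalins can then fade from the caudate-putamen while persisting in the pallidus, which would corrupt exactly the comparison I am making.

So I will book a conductive heat stabilizer and have it at 95 °C beside the dissection area. The brain goes in uncut and unfrozen, under vacuum, on the fresh-tissue program that minimizes compression. A timer will keep every start at 55 seconds after decapitation. Once the cycle has heated the core, the brain can be frozen and moved to −80 °C.

I dislike the prospect of drying and small cavities, but they should not matter on this raster, and many intact peptides should be at least twice as bright. Root-mean-square normalization will do.

I cannot assume that gain for every target. Before committing, I will prepare some brains each way and compute substance P(1–9) divided by full-length substance P per structure, checking that the numerator shrinks while the denominator grows.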